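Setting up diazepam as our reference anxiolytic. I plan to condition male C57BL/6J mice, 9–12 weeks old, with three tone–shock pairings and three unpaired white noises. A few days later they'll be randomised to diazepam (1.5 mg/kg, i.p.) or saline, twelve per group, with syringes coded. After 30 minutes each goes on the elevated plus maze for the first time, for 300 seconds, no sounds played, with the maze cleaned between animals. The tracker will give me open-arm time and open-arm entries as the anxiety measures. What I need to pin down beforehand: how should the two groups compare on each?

Both groups receive the same conditioning, handling and injection, so the question is whether anything besides anxiety differs between them, or whether a shared influence fails to cancel.

Prior shock is shared, but it could push open-arm exploration so low that a drug effect is hidden. That would require even treated mice to stay almost entirely in the closed arms. Three pairings several days earlier, followed by testing in a different apparatus without the tone, are unlikely to do that. A moderately anxious baseline leaves room for improvement. Conditioning also does not amount to previous maze experience, which is what characteristically blunts the benzodiazepine response on a second trial.

Motor effects do not cancel, because only one group receives diazepam. Sedation could reduce entries, and a mouse sitting still on an open arm could inflate time. C57BL/6J mice can show a fairly narrow window between anxiolysis and sedation, making this the most credible risk. However, 1.5 mg/kg at 30 minutes is within the usual anxiolytic range, and reversing the result would require a substantial loss of movement, which becomes more likely at roughly 2–3 mg/kg and above. Distance travelled and closed-arm entries from the same tracks will show whether that has happened.

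Finally, diazepam usually needs a cosolvent or surfactant that plain saline lacks. At the small amounts normally injected, this is unlikely to rival the drug effect, although any such ingredient is easily matched in the control.

The diazepam group should therefore spend more time in the open arms and make more open-arm entries than the saline group. Time is likely to give the clearer separation, since raw entries also depend on general activity. Reporting open entries as a percentage of all arm entries as well, with locomotion broadly preserved, would support reading both increases as anxiolysis.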